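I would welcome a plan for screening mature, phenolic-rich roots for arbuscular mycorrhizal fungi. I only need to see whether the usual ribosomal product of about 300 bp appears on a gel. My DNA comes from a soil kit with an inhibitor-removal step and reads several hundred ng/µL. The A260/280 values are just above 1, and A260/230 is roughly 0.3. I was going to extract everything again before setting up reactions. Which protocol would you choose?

Run a trial PCR on your existing extracts first. Dilute each by its reading divided by 20, and use 2 µL per 25 µL reaction. Keep those giving the expected band beside a blank no-template control. Poor ratios reveal ultraviolet-absorbing compounds, which need not inhibit polymerase once diluted, and this multicopy target needs little DNA even if your readings are inflated. Switching to CTAB could improve the ratios slightly yet lose the band. The evidence is limited to simple detection, so check any failures by varying the template and spiking with amplifiable DNA before re-extracting.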